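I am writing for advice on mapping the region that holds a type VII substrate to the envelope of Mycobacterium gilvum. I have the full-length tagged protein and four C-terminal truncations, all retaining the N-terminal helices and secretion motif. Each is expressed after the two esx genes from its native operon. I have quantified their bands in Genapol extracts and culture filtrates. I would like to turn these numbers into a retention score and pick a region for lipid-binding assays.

An extract band forms when detergent removes protein from intact cells, and it can include both exported protein and material extracted nonspecifically. A filtrate band also requires release, which can have different requirements. Thus a secretion motif mutant may give no filtrate band and a normal extract band. Using it as background could make a well-retained protein appear to have no anchor.

Establish the baseline before scoring anything.

1. For each variant, make a partner plasmid lacking both esx genes. Do not disturb the promoter, substrate ribosome-binding site, coding region, motif or tag.
2. Compare each variant with its partner on blots of whole cells, filtrate, extract and the pellet left after extraction.
3. Look for enough cellular substrate in the partner to make an empty extract informative. Do not insist on a buildup, which often fails to occur.
4. Include a lysis marker and an endogenous surface protein, so that leakage, failed extraction or a general export defect will be apparent.
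5. Use a partner only if its substrate is in the cells and absent from both extract and filtrate. Otherwise, consider chromosomal esx compensation, pair-independent export or nonspecific extraction, and test a mutant of the relevant secretion system.
6. At equal cell equivalents, subtract the partner's signals to obtain corrected extract E and filtrate F. Calculate retention as E divided by the sum of E and F, omitting variants with no detectable export. A region whose removal lowers this score is a candidate for your binding assays.
7. Check exposure by antibody staining of unbroken cells, which may disagree with extraction. Soluble and insoluble lysate fractions will not settle this, because blocking export can leave them unchanged.

The case for deleting the pair is still slight, and the mechanism is unknown, so validate every partner. Motif mutations do work for some substrates, but you would first have to show that yours empties the extract.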